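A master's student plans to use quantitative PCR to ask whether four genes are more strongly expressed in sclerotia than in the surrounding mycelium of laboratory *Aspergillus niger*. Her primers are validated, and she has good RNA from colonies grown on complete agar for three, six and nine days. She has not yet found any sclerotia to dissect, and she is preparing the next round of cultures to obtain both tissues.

**Question 1. Will more plates of the same kind supply the missing tissue?**

Almost certainly not. The strain yields next to no sclerotia on everyday media, although it is quite capable of making them. Her present RNA represents colonies without sclerotia and cannot answer the question.

**Question 2. What should she grow instead?**

She needs separate cultures on malt extract agar with 10 mL Triton X-100 per litre (1% v/v). Both parts matter, since Triton does not induce sclerotia on complete or minimal agar. She should distribute 25–100 conidia over each 9 cm plate, incubate at 30°C with consistent lighting, and search colony borders under a stereomicroscope on day 6. Sclerotia are usually abundant by then. If they are missing, she should recheck on day 14. Yields vary, so a pilot should determine how many plates she needs.

**Question 3. How should she make the comparison?**

She should collect sclerotia and neighbouring mycelium from the same Triton plates in about three independent runs, adding detergent-free malt cultures as a reference. Nobody knows how the induction works, so her conclusions apply to Triton-induced sclerotia.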